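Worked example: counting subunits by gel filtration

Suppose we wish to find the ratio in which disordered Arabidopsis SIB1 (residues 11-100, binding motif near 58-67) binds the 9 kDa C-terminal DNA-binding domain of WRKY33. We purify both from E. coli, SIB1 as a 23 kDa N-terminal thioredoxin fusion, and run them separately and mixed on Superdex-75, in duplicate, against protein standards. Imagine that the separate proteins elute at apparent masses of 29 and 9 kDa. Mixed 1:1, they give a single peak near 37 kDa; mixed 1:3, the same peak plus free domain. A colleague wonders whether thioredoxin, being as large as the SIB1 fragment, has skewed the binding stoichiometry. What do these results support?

Let's follow each protein through the column. The 23 kDa fusion runs at 29 kDa, which is reasonable for a monomer with a disordered tail, and the domain runs at its expected 9 kDa. When we mix them 1:1, the free domain disappears and the fusion peak moves to 37 kDa, close to 29 plus 9. Apparent masses reflect shape and need not add exactly, so our stronger evidence is where the material goes. One equivalent is taken up, while extra domain comes out free without moving the complex. If each fusion took two domains, we would expect the peak to move further at 1:3. If two fusions shared one domain, we would see a much larger complex and leftover domain at 1:1.

Now we can ask whether thioredoxin hides a site or supplies one. It is attached at the N terminus, about 47 residues of flexible chain away from the motif, so it has plenty of room to stay clear of a 9 kDa partner. It is normally monomeric, as the fusion appears to be, and we have no particular reason to expect it to bind a WRKY domain. To change the count, it would have to block a second site almost completely or bind tightly itself, and both are unlikely. Its mass is already included in the 29 kDa peak.

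Could we lose a second domain on the way? The column dilutes and separates the partners, so a weak, rapidly dissociating contact could escape us. Nothing here suggests one, and it would not alter the composition of the stable complex.

These results support a 1:1 complex of SIB1 and the WRKY33 domain, with no sign that thioredoxin has skewed the ratio. We could confirm both proteins in the 37 kDa fractions by SDS-PAGE, but we need not remove the tag to draw that conclusion.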